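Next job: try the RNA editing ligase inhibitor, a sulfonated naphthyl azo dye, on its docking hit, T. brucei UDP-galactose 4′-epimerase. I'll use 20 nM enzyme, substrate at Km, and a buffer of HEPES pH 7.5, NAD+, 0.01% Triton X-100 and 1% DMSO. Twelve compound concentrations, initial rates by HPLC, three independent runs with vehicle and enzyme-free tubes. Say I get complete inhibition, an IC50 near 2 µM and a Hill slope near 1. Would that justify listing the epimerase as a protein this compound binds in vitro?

Inferring binding from inhibition is a method built on soluble, drug-like molecules. It assumes that the compound is dispersed as single molecules, leaves the readout alone and is in excess over the enzyme. The last two conditions are well met here. HPLC separates a coloured dye from the UDP-sugars, and 2 µM is a hundred times the enzyme concentration.

The first condition deserves more thought, because flat azo dyes can stack, and some form colloids that inhibit enzymes indiscriminately. The usual safeguard, 0.01% Triton, relies on the particles being disrupted by mild detergent, as those of hydrophobic compounds generally are. Stacks of a charged dye need not respond as well. However, sulfonation makes a naphthyl azo dye highly water soluble and opposes its assembly by charge repulsion. The troublesome cases tend to be extended dyes such as Congo red, while smaller ones typically dimerise appreciably only at roughly tens to hundreds of micromolar or above. To explain this result, detergent-resistant particles would have to form below 2 µM, and would also have to give a simple curve where aggregates often give a steep one. That combination is possible but unlikely.

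A second concern is that an anionic dye might simply favour positively charged nucleotide sites, including the one for NAD+. That is quite plausible, but it would still be binding. It limits claims about selectivity and the docked pose, neither of which is being made.

The result would therefore justify listing the epimerase as a protein the compound binds in vitro. The entry should say that binding is inferred from inhibition, with an IC50 near 2 µM at Km substrate in 0.01% Triton, and should give the NAD+ concentration. It should not present that figure as a Kd or as proof of the binding site.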